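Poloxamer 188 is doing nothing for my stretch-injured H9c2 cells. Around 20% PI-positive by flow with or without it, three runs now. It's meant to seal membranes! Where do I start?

My first suspect is the flow readout, since harvesting loses injured cells and wounds others. Run unstretched wells alongside, and image PI and Hoechst directly on the membrane.

- If unstretched cells also approach 20% by flow, harvesting is the problem, so stick with imaging.
- If the injury is real, P188 may be arriving too late or too dilute. Try 10, 100 and 1,000 µM, from 30 minutes before stretch through staining.
- If PI is present during stretch, it also labels cells that reseal. Add it 15 minutes afterwards, using fluorescent dextran during stretch to mark wounded cells.
- If nothing shifts, those cells may be beyond rescue. Reduce the strain and measure LDH release, then try fresh P188 before concluding it doesn't protect in this model.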